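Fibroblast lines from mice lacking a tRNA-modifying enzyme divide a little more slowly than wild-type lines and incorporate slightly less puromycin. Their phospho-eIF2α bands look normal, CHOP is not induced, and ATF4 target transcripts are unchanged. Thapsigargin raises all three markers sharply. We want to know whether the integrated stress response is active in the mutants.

Start from how the signals arise. Phosphorylated eIF2α increases ATF4 translation, and ATF4 then drives transcription. Under lasting, mild stress, feedback may shrink phosphorylation and transcript changes into the noise together. Three negative markers therefore cannot exclude activation, and thapsigargin demonstrates only that large changes are visible.

So measure ATF4 translation. Red fluorescent protein placed behind ATF4's two upstream open reading frames gives approximately:

red ∝ promoter activity × global translation × ATF4-specific translation.

GFP from a second copy of that promoter shares the first two factors, so red/GFP isolates the third. Dividing by a same-day reference then cancels instrument drift:

R = sample median red/GFP ÷ vehicle-treated wild-type median red/GFP.

Collect at least 5,000 single cells per sample by flow cytometry on four days, treating days as replicates. Activation predicts R reproducibly above 1 in independent mutants, falling toward wild type with both ISRIB and enzyme re-expression.

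Because the cancellation is approximate, check that falling GFP alone does not explain R. Evidence for this approach is limited, so judge differences against your own daily variation.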